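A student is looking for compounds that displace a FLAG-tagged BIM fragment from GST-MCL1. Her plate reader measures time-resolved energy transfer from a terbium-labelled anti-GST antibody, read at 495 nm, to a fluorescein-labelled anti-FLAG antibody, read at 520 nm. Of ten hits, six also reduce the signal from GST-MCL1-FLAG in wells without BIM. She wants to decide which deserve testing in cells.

A control that contains the target can respond to compounds that bind the target.

**Question 1. Has she shown that the six are artefacts?**

No. Removing BIM leaves MCL1 available for binding, so she should keep them until she has tag-only data. Even equal potency in both assays could reflect a single binding event. GST forms dimers, and a ligand might alter energy transfer between associated molecules, although this mechanism has not been demonstrated.

**Question 2. Which experiment should decide their fate?**

She needs GST-FLAG without MCL1. She first titrates GST-MCL1-FLAG to match the primary signal, then uses GST-FLAG at the same concentration to keep dimerisation comparable. With identical antibodies and buffer, she runs dose responses in all three assays and calculates:

R = 10,000 × emission at 520 nm / emission at 495 nm

Percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground)

She also inspects the 495 nm donor readings for optical interference.

Compounds that inhibit GST-FLAG at concentrations comparable to the primary assay are rejected. Those that inhibit GST-MCL1-FLAG but spare GST-FLAG are kept as candidate MCL1 binders. Those that affect neither control are also kept, with their binding site unknown.

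**Question 3. What must follow before she claims specific inhibition?**

She should measure binding to MCL1 without GST by thermophoresis or SPR, including hits that affected neither control for comparison. Next she should confirm disruption of the native complex by co-immunoprecipitation, dividing recovered partner by recovered bait. Finally, she should test MCL1 function in cells.

These checks matter because the control pattern rests on scant evidence and could also result from aggregation or denaturation. Binding may be considerably weaker than the control EC50 suggests, and a true binder may still do nothing in cells.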